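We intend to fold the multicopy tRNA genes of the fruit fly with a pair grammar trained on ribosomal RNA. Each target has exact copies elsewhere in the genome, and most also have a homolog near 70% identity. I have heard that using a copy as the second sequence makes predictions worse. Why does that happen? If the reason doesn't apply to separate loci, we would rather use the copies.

The grammar sees only sequence, so an exact copy from another locus gives a self-alignment. With C correct, P predicted and R reference pairs, sensitivity is C/R and positive predictive value is C/P. Self-alignment leaves C about unchanged and multiplies P by roughly 1.2. Sensitivity therefore holds, while positive predictive value becomes C/(1.2P), around 10 points lower.

Why P grows is unproven, though the model may have learned to read conservation as pairing. Your choice is the same regardless. Use the 70% homologs, and fold the remaining genes singly.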